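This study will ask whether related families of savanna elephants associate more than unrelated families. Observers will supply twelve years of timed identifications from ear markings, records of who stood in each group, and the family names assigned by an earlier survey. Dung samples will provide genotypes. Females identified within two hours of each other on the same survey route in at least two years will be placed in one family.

Family assignments will be provisional, because the criterion accumulates permanent links without counting time apart. It can hide mergers and subdivisions in one Eastern Caribbean sperm whale population, and we will check whether it does so in elephants.

We will retain the earlier names and define candidate subsets from those names or from another year's grouping records, so that chance groupings cannot confirm themselves. For every year, we will compare how often pairs are identified on the same day within and between subsets, excluding mother–calf pairs. Much lower rates between subsets will establish a sighting gap, although not whether the animals separated or observers missed part of a scattered family. Where records are sparse, cohesion will be reported as unknown.

Families with no gap will stand. Those moving steadily towards constant company will keep both names and receive a merger date. For persistent or fluctuating gaps, we will first try one family with labelled subsets. No established cutoff divides these patterns, so kinship tests will be run pooled and split. Because one related, merging pair can supply most of a weak trend, we will repeat between-family tests without any such pair kept separate.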